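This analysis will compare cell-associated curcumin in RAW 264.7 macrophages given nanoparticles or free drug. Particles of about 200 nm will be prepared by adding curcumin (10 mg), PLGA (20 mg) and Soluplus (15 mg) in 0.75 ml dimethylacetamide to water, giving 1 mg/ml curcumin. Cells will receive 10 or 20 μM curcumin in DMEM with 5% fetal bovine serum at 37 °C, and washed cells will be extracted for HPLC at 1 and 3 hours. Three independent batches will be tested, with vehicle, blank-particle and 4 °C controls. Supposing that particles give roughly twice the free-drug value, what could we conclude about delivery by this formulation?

If your twofold result misled you despite clean controls, I would look first at what happened to curcumin before extraction. It degrades in warm, neutral medium, so particles could win simply by protecting it, which neither blanks nor cold controls would reveal. That explanation requires losing about half the free-drug exposure. Serum slows degradation to a timescale of roughly hours, so this is unlikely to explain a doubling at 1 hour, although it could contribute at 3 hours.

The harder step to see is inside the cell. Macrophages ingest particles, and solvent extraction recovers curcumin still trapped in polymer alongside released drug. Trapped curcumin also escapes the metabolism that removes free curcumin, which could plausibly account for much of a twofold difference. Your 4 °C control helps estimate surface sticking, but cannot separate greater entry from longer survival.

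You could conclude that the formulation roughly doubles intact, cell-associated curcumin under these conditions, which is the comparison you set out to make. A much lower signal at 4 °C would support internalisation. Claiming twice the uptake rate or twice the available drug would need more evidence, namely curcumin and metabolite measurements in cells and medium over time, plus a functional readout.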